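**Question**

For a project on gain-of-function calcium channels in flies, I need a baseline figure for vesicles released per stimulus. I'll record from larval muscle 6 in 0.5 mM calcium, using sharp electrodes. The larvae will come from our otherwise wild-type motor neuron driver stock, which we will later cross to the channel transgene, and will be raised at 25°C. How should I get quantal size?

**Best answer**

Any reference event that secretly contains several units will make your count too small. Sequencing has a similar trap, in which two DNA fragments cloned together pass for one insert. At hyperexcitable fly synapses, minis stay enlarged even in tetrodotoxin or without calcium, probably because vesicles fuse together, and quantal size must come from evoked responses when most stimuli fail.

That problem needs a hyperexcitable terminal, and your uncrossed larvae don't carry the altered channel. Their minis are the standard measure of one vesicle. Record a hundred or so per muscle in your working saline and take the mean. Then correct the average evoked response for nonlinear summation and divide by it.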